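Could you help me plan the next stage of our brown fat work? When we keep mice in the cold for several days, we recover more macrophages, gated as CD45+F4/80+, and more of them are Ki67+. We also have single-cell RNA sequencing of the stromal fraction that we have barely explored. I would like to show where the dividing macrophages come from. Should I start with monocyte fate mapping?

Find out which cells are dividing before you trace their origin. Cold expands monocyte-derived dendritic cells, and they fall inside your F4/80 gate. Fate mapping would label both them and recruited macrophages.

Start with your sequencing. Plot Adgre1, which encodes F4/80, beside Mki67, Top2a and Birc5. See whether cycling coincides with monocyte-derived dendritic cells (Cd209a, Itgam), type 1 dendritic cells (high Irf8), resident macrophages (Folr2, Mrc1) or lipid-handling macrophages (Trem2, Gpnmb). I expect mostly dendritic cells, but that rests on limited transcript evidence, so check by flow.

Gate out eosinophils and monocytes, take CD64+MerTK+ cells as macrophages, and identify dendritic cells among those left by CD11c and MHCII. Add CD11b and CD209a for the monocyte-derived ones. Compare each subset's count per depot and cycling fraction between temperatures, using a two-hour EdU pulse around days three to four.

Claim macrophage division only if their own labelling increases. Until then, describe your counts and Ki67 as belonging to "F4/80+ myeloid cells", with dendritic cells the likely source of the cycling.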